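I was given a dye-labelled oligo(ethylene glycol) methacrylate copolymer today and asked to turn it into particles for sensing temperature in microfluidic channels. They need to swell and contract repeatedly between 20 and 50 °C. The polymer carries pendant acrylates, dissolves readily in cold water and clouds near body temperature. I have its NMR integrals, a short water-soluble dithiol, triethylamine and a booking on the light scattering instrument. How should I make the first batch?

My sensors must survive the cold end of every cycle. Simply heating everything in water could give convincingly small aggregates that redissolve, probably because the collapsing chains leave the reagents outside. So I'll combine polymer (0.5 mg/mL), dithiol (one thiol per acrylate) and catalytic amine in tetrahydrofuran first. I'll drip that straight away into three volumes of rapidly stirred, salt-free water at 70 °C and keep it hot for two hours, vented in the hood. This labelled polymer is untested, so I'll check that cooled particles swell and still scatter light.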